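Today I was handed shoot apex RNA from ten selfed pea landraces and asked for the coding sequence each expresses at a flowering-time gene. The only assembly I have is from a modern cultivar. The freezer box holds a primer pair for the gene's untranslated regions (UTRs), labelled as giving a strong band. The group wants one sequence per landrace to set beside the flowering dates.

I can't let that band reassure me. Selfing doesn't remove duplicated first exons, and if their 5′ UTRs differ, my primer could make the scarcer transcript my commonest clone. Picking more colonies would only repeat the distortion.

So I'll start all ten landraces with two non-overlapping forward primers, one beside the start codon and one farther up the UTR, in separate tubes with a shared reverse primer. I'll tally about twelve clones per tube. Wherever the tallies conflict or an alternative recurs, I'll sequence the locus, upstream region included, and report every confirmed form.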